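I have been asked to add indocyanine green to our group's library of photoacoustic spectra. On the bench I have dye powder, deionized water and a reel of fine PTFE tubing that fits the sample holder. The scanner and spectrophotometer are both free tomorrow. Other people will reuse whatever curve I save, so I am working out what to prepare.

Ordinarily I would fill one tube, divide its signal by pulse energy and save the curve, but that assumes the tube leaves the dye alone. This dye adsorbs from water onto PTFE and seems to aggregate. I could end up filing a peak near 800 nm instead of 780, with an unusually strong shorter-wavelength band.

So I need four identical, similarly lit tubes, holding dye, copper sulfate, nickel sulfate and water. I'll match the absorbers' peak absorbances and take their cuvette spectra. Before averaging anything, I'll look at the slices. Hollow dye beside solid sulfates points to the wall, whereas three hollow absorbers point to bandwidth or reconstruction.

Then I'll outline entire tubes, walls too, subtract background, and multiply each spectrum by copper's absorbance over copper's signal. Nickel is my independent test. If it agrees with its cuvette while the dye is ringed and shifted, that dye curve stays out of the library.

I can't simply subtract 20 nm, since the evidence covers so few conditions. I'd try another tube material and demand a filled image and cuvette agreement.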